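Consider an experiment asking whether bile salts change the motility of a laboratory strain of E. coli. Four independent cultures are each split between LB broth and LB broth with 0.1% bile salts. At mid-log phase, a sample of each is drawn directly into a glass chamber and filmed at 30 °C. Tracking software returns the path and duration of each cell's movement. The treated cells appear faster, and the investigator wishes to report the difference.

These recordings can be compared directly. Bile complicates motility measurements when it is added to soft agar, because it can weaken the gel and allow wider spreading by cells whose swimming is unchanged. Here the cells move through broth in a glass chamber. There is no gel to weaken, and the standard tracking analysis applies.

Calculate each cell's speed as path length divided by elapsed time. Use the same frame rate, focal depth and minimum track duration for both treatments. Apply one rule to distinguish swimmers from cells that merely drift or jiggle, and record the motile fraction and the mean speed of the swimmers in each sample.

Next, subtract the untreated value from the treated value within each split culture. Report the mean of the four differences with its confidence interval. The culture is the unit of replication, since cells from one flask share a history. A consistent increase can be described as faster swimming in the presence of bile salts at the concentration and temperature tested.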